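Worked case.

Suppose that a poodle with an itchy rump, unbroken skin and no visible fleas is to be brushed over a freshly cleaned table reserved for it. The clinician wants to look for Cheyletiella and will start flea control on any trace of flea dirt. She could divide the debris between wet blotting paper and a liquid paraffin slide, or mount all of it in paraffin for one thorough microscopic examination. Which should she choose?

Dirt left by a previous patient is the usual concern, but the clean, reserved table disposes of it. The real issue is that one option stakes everything on recognising a rare item among many irrelevant ones. Having the item in the field of view does not ensure that it is seen. A test in which it spreads into a coloured patch can do better, probably because the observer no longer has to single out the item itself.

Flea dirt is largely dried blood, which spreads in water but remains a small fragment in paraffin. This poodle may supply only one or two such fragments. Relying on the slide therefore risks a false negative, after which a treatable flea problem might be pursued as some other allergy. Microscopy of an undivided sample has not been properly evaluated, so the extra material cannot be assumed to make up the difference.

She should divide the sample, because on equal portions from dogs, paper is positive more often than microscopy, especially when contamination is slight. After removing the hair, she scatters half the dry debris on white blotting paper, adds three drops of water and lets it dry for ten minutes. She scans the other half in paraffin at ×40, collecting more if no mites appear and she still suspects them. Finally she taps the paper clear and looks for reddish halos, starting flea control if there is even one, or if the slide shows a characteristic particle.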